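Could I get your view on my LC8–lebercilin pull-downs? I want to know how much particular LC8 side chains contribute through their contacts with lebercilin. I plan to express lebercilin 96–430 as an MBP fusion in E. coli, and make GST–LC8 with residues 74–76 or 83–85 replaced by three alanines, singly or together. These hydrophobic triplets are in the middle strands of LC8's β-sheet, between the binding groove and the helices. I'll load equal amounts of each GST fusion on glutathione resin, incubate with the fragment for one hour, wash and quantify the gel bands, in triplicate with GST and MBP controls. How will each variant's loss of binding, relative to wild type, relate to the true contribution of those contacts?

Lost binding measures a contact's contribution only if the variant keeps its structure. In a β-strand, successive side chains point to opposite faces, so a triplet cannot remove groove-facing residues alone. Here each also removes side chains packed against the helices, in the core of a protein only 89 residues long.

Replacing one large buried hydrophobic residue with alanine costs roughly 2–4 kcal/mol. Three substitutions could consume much of LC8's folding stability, and six very probably would. Because the grooves form at the dimer interface, even disturbed dimerisation would weaken binding. Equal loading would not reveal this, since GST can fold and bind resin while carrying misfolded LC8. The GST and MBP controls test only tag binding.

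The losses will therefore probably overstate the contacts' contribution. Both triple variants may fall near background, leaving the combined variant uninformative about additivity, and this could happen even if their direct contacts mattered little. A better design uses single substitutions of groove-facing residues, such as positions 75 and 84, chosen from an LC8–peptide structure. Tag-free variants should be checked for folding by circular dichroism and for dimerisation by size exclusion with light scattering, and affinities compared only for those that remain intact.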